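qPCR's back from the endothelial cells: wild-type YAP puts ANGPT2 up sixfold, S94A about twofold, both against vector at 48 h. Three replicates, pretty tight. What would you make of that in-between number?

I'd read it as induction that mostly needs S94, probably through TEAD. Vector is onefold, so S94A keeps one unit of the five that wild type adds, meaning that about 80% of the increase is gone. That share isn't necessarily all TEAD's, because S94A can also weaken YAP's association with SRF, at least in mammary cells. The remainder is probably real, but it isn't yet evidence of a TEAD-independent route.

The likeliest explanation is a little residual TEAD activity. Overexpressed S94A may still bind weakly, or it may occupy LATS, angiomotins and 14-3-3 and free some endogenous YAP and TAZ. Next comes an indirect effect, since 48 hours leaves time for changes in density or secreted signals, and ANGPT2 responds readily to VEGF, hypoxia and endothelial stress. Activation through another transcription factor would be my third choice.

The quickest check is to run CYR61 and ANKRD1 on the cDNA you already have. If S94A also retains a similar share of their induction, residual TEAD activity is the simple answer. If they are flat while ANGPT2 doubles, it's more interesting. Blot for the two constructs too, if you haven't, because unequal expression would shift that 80% estimate.

If you want to call the induction TEAD-dependent, or the remainder matters to your story, repeat vector, wild type and S94A with and without pan-TEAD siRNA, starting around 10 to 20 nM, or a pan-TEAD inhibitor if your cells transfect poorly. Compare each with its own treated vector control. Losing most of the wild-type induction would confirm that TEAD is needed. If the twofold disappears, it runs through TEAD too, and siRNA against the endogenous YAP 3' UTR plus TAZ will show whether the native proteins supply it. If either response survives while the standard targets collapse, try a lower construct dose and a 12 to 24 hour harvest before looking for another partner.

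Match confluence and the time since feeding at harvest, as either can move ANGPT2 by this much. Provided your replicates were independent experiments, test S94A against vector on the delta Ct values and report that ANGPT2 induction largely depends on YAP S94.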